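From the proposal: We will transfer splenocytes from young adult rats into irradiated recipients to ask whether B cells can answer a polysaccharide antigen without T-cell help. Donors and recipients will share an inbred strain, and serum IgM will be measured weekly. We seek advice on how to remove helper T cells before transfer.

Review: This step will eliminate cells by a marker, so the conclusion depends on who else bears it. Exclusivity established in a few settings often fails in another. Fly larvae can all die when supposedly salivary-gland-specific drivers switch on a death gene, probably because vital tissues express the drivers too.

The tempting choice here is CD4, and the bystanders would be marginal zone B cells, major responders to polysaccharides. Their loss could masquerade as a need for T-cell help.

Unlike their mouse counterparts, most rat marginal zone B cells carry CD4, nearly half as brightly as T cells. Expect anti-CD4 to remove many while sparing follicular cells. Please deplete through CD3 or TCRαβ instead, and compare absolute recoveries of marginal zone and follicular cells before transfer.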